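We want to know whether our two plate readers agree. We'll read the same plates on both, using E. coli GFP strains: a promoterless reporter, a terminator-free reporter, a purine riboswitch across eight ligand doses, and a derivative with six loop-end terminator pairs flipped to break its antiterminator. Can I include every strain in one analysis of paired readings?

Your last strain carries an edit to sequence that two structures depend on, and such edits can knock out more than their target. From about four loop-end flips, a terminator may leak despite retaining its pairing, GC content and U-tract. That strain could well be bright, which would mislead anyone treating it as an off state or a test of the antiterminator.

Your analysis, however, compares each well with itself. Both instruments see the same GFP, whatever caused it to be made, and your other strains already cover the range from dark to bright. Include them all, scale each reader's values to the same reference wells, and plot the paired differences against their means.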